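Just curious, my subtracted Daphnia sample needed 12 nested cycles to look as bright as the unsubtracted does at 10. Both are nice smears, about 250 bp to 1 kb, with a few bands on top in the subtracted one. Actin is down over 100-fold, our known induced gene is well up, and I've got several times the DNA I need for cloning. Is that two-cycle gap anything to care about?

No, that gap is nothing to care about. Subtraction removes much of the amplifiable template, so the subtracted sample often needs a little more cycling. Two cycles is only about a fourfold difference, and 12 is within the usual range for the nested PCR.

Your controls are the real test, and actin down over 100-fold with the induced gene well up means the subtraction worked. The size range is normal, and a few bands over the smear usually represent strongly enriched fragments.

Go ahead and clone the 12-cycle product:

- If you are TA cloning, use it fresh, since the A overhangs are lost with storage. Freeze the remainder and the primary PCR as a backup.
- Clone the whole smear, because cutting out the bands would lose the rarer transcripts.
- Sequence a couple of dozen clones before picking hundreds. If those bands dominate, use their inserts as probes to skip the duplicates.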